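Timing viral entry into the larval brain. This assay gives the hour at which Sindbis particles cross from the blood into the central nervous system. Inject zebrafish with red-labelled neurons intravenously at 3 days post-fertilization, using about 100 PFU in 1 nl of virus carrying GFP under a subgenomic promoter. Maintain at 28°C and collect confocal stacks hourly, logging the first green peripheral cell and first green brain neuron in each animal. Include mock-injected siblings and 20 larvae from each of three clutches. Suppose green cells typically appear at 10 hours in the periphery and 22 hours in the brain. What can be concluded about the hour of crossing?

A cell turns green only after virus has entered, replicated its RNA, transcribed the subgenomic message and made enough mature GFP to see. Incoming particles are invisible, so the signal records established infection, with no information about the route taken.

One concern is that neurons might turn green more slowly than peripheral cells. Explaining the whole gap this way would require a lag of about 22 hours in neurons against at most about 10 elsewhere. Sindbis replicates well in immature neurons, so a few hours' difference is plausible, but twelve extra hours is unlikely.

The larger problem appears on asking what would be seen if no particles crossed from blood to brain at all. Virus would infect peripheral cells, amplify, enter the nerve endings supplying those tissues and travel along axons into the central nervous system. Peripheral cells would turn green first, and brain neurons roughly one or two replication cycles later, just as observed. Larval distances are short enough for axonal transport to fit easily. For a neurotropic virus given at a small dose, with injection also exposing tissue around the needle, this is a likely route. Mock injections cannot distinguish it from vascular entry.

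No hour of crossing can therefore be assigned, and crossing from blood has not been shown. The data establish that brain neurons are detectably infected by about 22 hours, 12 hours after peripheral cells, with virus arriving some hours earlier, plausibly through nerves. To resolve the route, map whether infected sensory ganglia or motor neurons precede connected brain regions, examine labelled brain endothelium, and test whether cutting the implicated nerve delays infection. Staining for viral RNA over time would then narrow the arrival time.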